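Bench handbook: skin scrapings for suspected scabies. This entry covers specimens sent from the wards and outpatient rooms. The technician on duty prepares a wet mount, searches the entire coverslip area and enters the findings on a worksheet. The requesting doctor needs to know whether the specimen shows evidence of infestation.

1. Study reference images of damaged mites and hatched eggs first, since these are easily mistaken for debris.
2. Log intact mites, complete eggs and pellet piles, but keep looking, because many positive specimens contain nothing whole.
3. Log detached legs, mouthpart pieces and body pieces as "mite fragments", because scraping slices mites.
4. Log V-shaped shells, half shells, slivers and scraps as "eggshell fragments", because hatching breaks eggs. Have a colleague check slivers and scraps, which mimic artefacts.
5. Report any accepted category as positive and name it, so that fragment-only cases are counted and traceable.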